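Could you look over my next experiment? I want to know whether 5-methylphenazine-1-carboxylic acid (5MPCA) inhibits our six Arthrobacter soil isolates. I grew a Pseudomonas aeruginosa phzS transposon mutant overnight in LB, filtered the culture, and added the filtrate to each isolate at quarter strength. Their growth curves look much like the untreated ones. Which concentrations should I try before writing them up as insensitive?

Overnight supernatant from a P. aeruginosa phzS mutant can contain next to no 5MPCA, even though the pathway predicts a buildup. Your isolates may never have encountered it. Labs have had mixed results here, so check your filtrate: mix it 1:1 with methanol and look by positive-mode LC-MS for m/z 239.0815, within 10 ppm.

Unless that signal is substantial, change the producer. Transform E. coli K-12 with a low- to medium-copy plasmid constitutively expressing phzA-G, phzM and phzS with a frameshift at nucleotide 998. Use that allele, since leaving phzS out is untested.

Shake it overnight in LB at 30 °C. Keep the plasmid's antibiotic if your isolates tolerate it, because yield drops otherwise. Spin for five minutes at 7,000 × g, filter at 0.22 µm, and repeat the LC-MS. Prepare empty-vector, phzA-G-only and intact-pathway controls with equal antibiotic.

Just before dosing, bring every filtrate to 5 mM dithiothreitol, which boosts activity. Also titrate the reductant alone on Arthrobacter. Run well-aerated twofold dilutions starting undiluted, since you may need at least half strength. Credit any specific inhibition to 5MPCA together with its red derivatives.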